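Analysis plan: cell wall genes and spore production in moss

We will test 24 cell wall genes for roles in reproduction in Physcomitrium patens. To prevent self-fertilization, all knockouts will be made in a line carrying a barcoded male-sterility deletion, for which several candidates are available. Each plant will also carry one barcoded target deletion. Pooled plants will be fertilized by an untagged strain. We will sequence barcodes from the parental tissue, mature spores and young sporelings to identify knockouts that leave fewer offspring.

1. **Qualify the maternal line first.** A deletion known for disabling sperm may also impair the spores that inherit it, however healthy the parent looks. Simple before-and-after counts would mix that effect with those of our targets. We will therefore carry a small cross through to sporelings before building the full pool.

2. **Choose candidates cautiously.** We will favor a defect confined to gamete fusion. In Plasmodium berghei, fusion-defective Δhap2 is preferred for crosses to Δnek4 males, since the Δmap2 barcode tends to fall and fluctuate in mosquitoes despite being stable in blood. That guidance rests on little evidence and cannot select a moss line for us.

3. **Apply the deciding test.** In each replicate of each stage, we will divide sterility barcode reads by sterility plus target barcode reads. Exactly one of each per parent predicts 50%. Parental replicates will set the benchmark for variation. If later values are lower or clearly more dispersed, we will switch lines and treat any hits as tentative, without presuming a sequencing fault.

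4. **Protect representation.** Parental tissue will be sampled at crossing, after selection has eliminated plants lacking a target barcode. We will run four independent replicates with minimal subculture. Each capsule represents one fertilization, so we will aim for about 1,000 capsules per replicate and use smaller pools if yields are poor. Targets starting below about 1% will be considered unreliable.

5. **Estimate target effects.** Frequencies will be calculated among target reads only, then divided by the corresponding parental frequencies. This keeps loss of the sterility barcode from making every target appear enriched. It cannot correct interactions between deletions, so it does not replace step 3.

6. **Confirm and interpret.** Known reproduction-defective controls must decline. The same knockouts will be grown in wild-type moss to detect background interactions during vegetative growth, and hits will be crossed individually. A stable barcode may reflect rescue by the paternal allele in the diploid sporophyte. Dead spores can also retain DNA, so viability claims will rest on sporelings.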